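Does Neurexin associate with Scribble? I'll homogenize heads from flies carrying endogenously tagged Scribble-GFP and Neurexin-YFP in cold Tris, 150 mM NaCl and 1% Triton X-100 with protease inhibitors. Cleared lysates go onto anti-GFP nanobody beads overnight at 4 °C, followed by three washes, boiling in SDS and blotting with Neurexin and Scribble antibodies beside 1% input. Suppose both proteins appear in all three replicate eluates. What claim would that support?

I'll trace Neurexin from the fly head to the blot. It starts in membranes, carrying YFP. Triton releases much of it, some is lost with the insoluble pellet, and the rest meets the beads alongside Scribble-GFP. For the experiment to work, Neurexin's only efficient route onto those beads must be through Scribble.

But YFP is a GFP variant differing by only a few residues, and standard anti-GFP nanobodies bind both tightly. Neurexin-YFP will therefore be captured by its own tag, stay through all three washes and come off on boiling in SDS. Scribble-GFP makes the same journey independently. The blotting antibodies will correctly identify each protein, but cannot tell me how it reached the beads. This route is large enough to explain the whole result, since both proteins are effectively bait. Even strong enrichment over the 1% input would be expected without any association.

I also wonder about Neurexin sticking nonspecifically to the beads overnight. That can happen, but in 1% Triton and 150 mM salt, after washing, I would expect at most a faint background beside the direct capture. Plain control beads could come out clean and falsely reassure me, because they lack the nanobody.

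So both bands in all three eluates would show only that both tagged proteins are expressed, solubilised and recovered by the beads. They would provide no evidence for or against association. I would repeat the pull-down using Scribble-GFP flies with untagged Neurexin, detect it with the Neurexin antibody, and run untagged flies on the same beads as the negative control. A Neurexin-YFP-only lysate would confirm the direct capture. If untagged Neurexin came down specifically with Scribble-GFP, I could claim that they associate in head extracts, though not necessarily by direct binding.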